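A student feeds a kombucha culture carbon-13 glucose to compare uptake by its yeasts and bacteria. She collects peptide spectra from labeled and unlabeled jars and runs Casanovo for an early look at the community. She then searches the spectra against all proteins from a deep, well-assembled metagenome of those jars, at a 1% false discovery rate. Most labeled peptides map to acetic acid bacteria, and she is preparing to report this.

1. How do such assignments arise? Growing cells build label into protein. Spectra receive their best-scoring database sequences, and isotope patterns reveal incorporation.

2. When would keeping every entry lose correct peptides? It does so when entries are de novo predictions, whose same-mass errors can displace true sequences beyond the reach of later filtering. One then keeps only scores above 0.99 before searching.

3. Should she filter and search again? No. Her entries came from matching DNA, so no Casanovo error entered the competition. She can report the result as planned.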